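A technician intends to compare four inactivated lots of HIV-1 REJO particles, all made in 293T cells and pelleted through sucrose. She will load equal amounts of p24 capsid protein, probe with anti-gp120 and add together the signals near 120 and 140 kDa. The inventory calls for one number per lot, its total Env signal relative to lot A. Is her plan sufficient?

**Question 1. When does this doublet call for an additional antibody, and is this such a case?**

It calls for one when the bands must be identified as cleaved or uncleaved. For REJO from 293T cells, a cocktail of seven gp41 monoclonals detects free gp41 well but neither doublet band, although 2F5 gives a weak signal on the upper band. That band probably includes gp160, so anyone assigning the bands should run a parallel 2F5 blot at 2 µg/ml. The technician, however, needs only total Env. Both bands are Env whether the upper one is precursor, another glycoform of gp120 or some of each, and renaming it would leave the sum unchanged.

**Question 2. How should she obtain the number for each lot?**

She should run all four lots on one gel at equal p24, with a dilution series of lot A to confirm that the signals lie in the linear range. After probing with anti-gp120, she should take an unsaturated image, measure both bands in each lane and subtract local background. She then adds the two values and divides by the corresponding sum for lot A:

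Relative Env = (upper + lower in the test lot) / (upper + lower in lot A).

Suppose lot A reads 40 units in the upper band and 60 in the lower, while lot B reads 70 and 80. Lot B would then have 150/100, or 1.5 times, the Env signal of lot A.

**Question 3. Could a 2F5 result alter what she enters in the inventory?**

No. A stained upper band would belong in the total, and so would an unstained one. Her entry makes no claim about processing. She should run the anti-gp120 blot as planned and record the summed values as relative total Env at equal p24.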